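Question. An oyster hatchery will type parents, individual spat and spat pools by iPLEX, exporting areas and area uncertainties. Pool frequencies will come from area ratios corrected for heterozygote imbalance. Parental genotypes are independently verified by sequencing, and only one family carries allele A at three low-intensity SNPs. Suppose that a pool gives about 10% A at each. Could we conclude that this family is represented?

Model answer. Mistyped parents are the obvious doubt, but sequencing removes it. The weakness is that presence is being inferred from the smaller of two signals. When an instrument seldom returns a true zero, absence looks like a minor share, and the fainter the major signal, the larger that share appears.

An iPLEX allele that isn't there often receives some area, probably baseline noise. These weak assays could therefore show 10% A with no spat from that family, and the conclusion is unsafe.

Recalculate all proportions after deducting each peak's uncertainty from its area, excluding totals below about 3 and zeroing remaining negatives. This can narrow homozygote clusters considerably while scarcely shifting heterozygotes. It might also erase a rare real allele, so check against individually typed pool members. Then interpolate between the AA, AB and BB means as B frequencies of 0, 0.5 and 1. Heterozygotes cannot reveal where pure BB lies, and only a pool clearly displaced from that cluster supports the presence of A.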